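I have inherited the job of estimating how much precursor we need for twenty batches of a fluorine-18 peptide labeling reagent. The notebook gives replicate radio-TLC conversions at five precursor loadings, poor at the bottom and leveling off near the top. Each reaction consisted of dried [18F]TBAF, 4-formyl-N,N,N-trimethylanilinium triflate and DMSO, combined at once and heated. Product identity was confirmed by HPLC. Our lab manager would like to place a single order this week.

Before trusting a loading curve, I should ask whether the mixing order has depressed its low end. That can happen when aryl boronates are labeled through a copper complex in butanol and dimethylacetamide. There I would stir copper with the fluoride for five minutes at room temperature before adding precursor, and only then decide how much precursor was necessary.

These vials held an aryl trimethylammonium salt, fluoride and solvent. This is direct nucleophilic aromatic substitution, with no copper to pre-stir and no transmetalation to help along. That concern does not apply, and I can read the curve as it stands.

I'll choose the lowest loading whose replicates consistently meet our conversion requirement, even if that means going up to the plateau. The mass per batch in milligrams is that loading in micromoles times the salt's molecular weight, divided by 1000. I'll multiply by twenty, include our normal allowance for weighing losses and failed batches, and send the total to the lab manager.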